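A dark patch can appear on a brain scan when the subject wears EEG electrodes, probably because of the cables. Software that defines brain by brightness then throws out living cortex, and a region that was never analysed looks inactive.

Biochemists fishing for the substrates of ubiquitin-removing enzymes often insist on stronger binding to a disabled enzyme. Yet that mutant can lose a real substrate, probably because free ubiquitin clogs it. In both fields, the entrance test demands something that a true case can lack.

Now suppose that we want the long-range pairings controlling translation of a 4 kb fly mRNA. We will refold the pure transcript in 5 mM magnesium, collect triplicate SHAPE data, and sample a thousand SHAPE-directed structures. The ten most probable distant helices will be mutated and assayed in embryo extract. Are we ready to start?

We have an entrance test too, and it will tend to exclude whatever is atypical. Low reactivity is our brightness, since the folding program penalises pairing of reactive bases. SHAPE reports the dominant refolded conformation, where a functional pairing may be missing, probably because it is fleeting or needs protein. We could dismiss a control element without testing it. Limited evidence suggests that neither those thousand samples nor small parameter changes will reliably rescue it.

So fold again without SHAPE, with no distance limit in either run. Divide your ten tests among shared helices and those unique to each fold, ranking within each class. Don't mark down a candidate from the second fold for having a reactive strand or a local partner. Let compensatory mutations decide.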